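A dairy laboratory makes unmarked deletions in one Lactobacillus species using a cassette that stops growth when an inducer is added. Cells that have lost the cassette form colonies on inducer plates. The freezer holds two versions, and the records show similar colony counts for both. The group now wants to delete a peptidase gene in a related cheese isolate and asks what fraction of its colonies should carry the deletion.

Among N cells, about fN undergo replacement and N/R escape selection, where R is the cassette strain's uninduced CFU/mL divided by its induced CFU/mL. The correct fraction is therefore approximately f/(f + 1/R). At f = 0.001, that is half when R is 1,000, but 0.1% when R is one.

The old records cannot supply R. In oral streptococci, one repressor residue can separate these outcomes despite equal performance in a relative. Lactobacilli need their own measurement. Sequence both versions, insert each at the isolate's peptidase locus, and measure R. Seek at least 1,000 with normal uninduced growth, allowing that both may fail.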